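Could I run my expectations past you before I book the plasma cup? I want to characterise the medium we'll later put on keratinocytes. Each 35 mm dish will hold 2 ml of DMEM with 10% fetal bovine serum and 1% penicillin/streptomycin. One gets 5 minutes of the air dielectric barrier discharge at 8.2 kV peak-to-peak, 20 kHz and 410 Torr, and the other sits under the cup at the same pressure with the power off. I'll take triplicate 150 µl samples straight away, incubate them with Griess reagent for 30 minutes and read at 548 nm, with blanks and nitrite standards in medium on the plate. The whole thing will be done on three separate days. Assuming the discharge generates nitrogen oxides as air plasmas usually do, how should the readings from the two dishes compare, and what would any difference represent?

The plasma-treated medium should turn clearly pinker and read higher at 548 nm, with the power-off dish staying near the medium blank. The difference represents nitrite accumulated in the medium because of the discharge.

Nitrogen oxides from an air plasma dissolve to give nitrite and nitrate, and Griess reagent converts the nitrite into an azo dye. For five minutes over 2 ml, my rough guess is tens to hundreds of micromolar, though that depends on the power delivered and the geometry.

Could the serum fake that rise? Protein can add a little turbidity in the acidic reagent or reduce colour recovery, but both dishes, the blanks and the standards contain the same medium, so the calibration covers those effects. To fool you, plasma would have to change the protein enough to mimic a substantial amount of azo dye. Oxidised protein doesn't form that dye, and a few minutes of a nonthermal discharge is unlikely to create that much haze. I wouldn't deproteinise for this. Your power-off dish also accounts for the time spent at reduced pressure.

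So go ahead and book the cup. Average the triplicates for each dish, convert to concentration from the standards, and report treated minus control for each day, giving three independent replicates. Call the result nitrite immediately after treatment, since Griess without a reduction step doesn't measure nitrate.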